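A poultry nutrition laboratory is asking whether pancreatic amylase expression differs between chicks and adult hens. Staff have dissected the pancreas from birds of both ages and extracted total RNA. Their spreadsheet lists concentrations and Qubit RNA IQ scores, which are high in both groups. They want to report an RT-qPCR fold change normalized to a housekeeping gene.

Pancreatic RNase can cut RNA throughout dissection and extraction, and a cut within an amplicon removes that molecule from the count. If a fraction s survives, Ct is delayed by d cycles, where (1 + E)^d = 1/s and E is fractional primer efficiency. Amylase and the housekeeping gene need not suffer equal delays, so unequal damage between ages can resemble regulation.

A useful quality check must therefore respond to fragmentation. IQ measures dye binding, which can remain reassuring in RNA that barely amplifies. Support for this is sparse and comes from neonatal pig islets, whose day 0 and day 1 RNA should be presumed degraded, at an RNA integrity number (RIN) of roughly 2 to 3.

It follows that the laboratory should measure RIN electrophoretically before reverse transcription. Both ages need similar values, ideally at least 7, and samples under 5 should be replaced. IQ can stand alone only after it has tracked RIN and housekeeping Ct in chicken pancreas RNA spanning intact to severely degraded.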